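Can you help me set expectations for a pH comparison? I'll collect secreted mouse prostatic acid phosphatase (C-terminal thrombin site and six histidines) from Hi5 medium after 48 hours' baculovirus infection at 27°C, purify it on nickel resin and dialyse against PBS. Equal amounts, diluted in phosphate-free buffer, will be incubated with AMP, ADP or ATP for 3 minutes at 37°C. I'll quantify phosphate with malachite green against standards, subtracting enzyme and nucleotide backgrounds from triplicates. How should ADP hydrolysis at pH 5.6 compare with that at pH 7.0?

Prostatic acid phosphatase transfers phosphate to an active-site histidine while an aspartate donates a proton to the leaving group. That chemistry works best in mild acid. AMP, a simple monoester, remains a good substrate at neutrality, but ADP is more highly charged and is handled much better when the enzyme and substrate are more protonated.

The tag could affect your comparison if it changed this pH dependence, but that is unlikely. It is a short C-terminal extension outside the catalytic pocket, and secretion favours properly folded protein. Any general loss of activity would also apply equally at both pH values, since you are using the same preparation.

Expect clearly more ADP hydrolysis at pH 5.6 than at pH 7.0. At 7.0, phosphate release from ADP should be low and well below that from AMP, with ATP near background. At 5.6, ADP should give a substantial signal within your three minutes, some of it from further hydrolysis of the resulting AMP to adenosine.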